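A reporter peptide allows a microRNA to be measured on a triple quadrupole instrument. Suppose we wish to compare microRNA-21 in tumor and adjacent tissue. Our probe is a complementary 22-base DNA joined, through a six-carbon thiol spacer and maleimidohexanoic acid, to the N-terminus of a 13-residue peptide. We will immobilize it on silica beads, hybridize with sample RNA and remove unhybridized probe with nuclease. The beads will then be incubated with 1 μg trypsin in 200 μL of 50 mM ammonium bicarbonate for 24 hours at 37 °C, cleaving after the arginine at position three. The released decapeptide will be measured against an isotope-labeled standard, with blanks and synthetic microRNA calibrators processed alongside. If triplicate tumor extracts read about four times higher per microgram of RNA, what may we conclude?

The instrument responds to the decapeptide, so the signal counts probes that survived the nuclease and were then cut by trypsin. The isotope standard corrects for ionization and losses after its addition, while the synthetic microRNA calibrators account for hybridization, protection and release.

One concern is that the DNA could obstruct trypsin, since the arginine is only three residues from the attachment point. However, the thiol spacer and maleimidohexanoic acid add a flexible tether of roughly 1.5 to 2 nm, and trypsin needs to engage only a few residues around the bond. One microgram is roughly 40 pmol of enzyme, acting for 24 hours on what is probably femtomoles or less of protected probe. Even considerably slowed cleavage should be adequate. Any shortfall would also affect the same conjugate in tumor, adjacent tissue and calibrators, lowering sensitivity without producing a fourfold difference.

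Other material could give the same signal. If no microRNA-21 were present, probe that escaped digestion would still yield some peptide, but this would appear in the blanks and would tend to compress a real difference. Unrelated RNAs would pair only partly and leave sites for nuclease attack. The precursor contains the mature sequence and could protect some probe, but its hairpin competes with hybridization and it is usually much less abundant than the mature form. Neither source is likely to account for a change of this size.

Provided the readings lie above the blanks and within the calibrated range, the tumor extracts contain about four times as much microRNA-21 per microgram of RNA as the adjacent tissue. This agrees with its familiar elevation in many cancers. The conclusion applies to the sampled tissue as a whole and does not identify which cells contribute the increase.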